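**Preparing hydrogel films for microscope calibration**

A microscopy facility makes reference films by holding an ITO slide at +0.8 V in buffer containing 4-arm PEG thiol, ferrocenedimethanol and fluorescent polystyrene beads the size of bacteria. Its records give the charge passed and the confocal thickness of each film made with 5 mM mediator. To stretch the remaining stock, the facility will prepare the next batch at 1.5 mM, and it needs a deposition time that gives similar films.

Charge becomes a poor guide when live cells are present during deposition. They probably reduce the oxidized mediator before it crosslinks thiols, so with E. coli, little gel grows below about 2 mM even as charge accumulates. This mixture contains only inert beads, so that threshold does not apply and ordinary charge matching is a sound starting point. Look up the charge for the desired thickness, keep the electrode area unchanged, and deposit until Q = ∫I dt reaches that value. Expect a longer run, and confirm the first film's thickness as usual.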